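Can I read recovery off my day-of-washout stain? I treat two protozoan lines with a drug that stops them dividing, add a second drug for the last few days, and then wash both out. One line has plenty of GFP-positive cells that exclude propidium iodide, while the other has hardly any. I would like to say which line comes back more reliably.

**Best answer:** Most people would pick the line that stains better, but that can get the order backwards. Arrested cells can keep intact membranes and old GFP without ever dividing again, while a few competent cells, too rare to register, can refill a flask. Wash several independent cultures for each line and schedule, including controls given only the first drug. Inspect them weekly in drug-free medium, and compare the fractions multiplying by a fixed day, with binomial intervals. Keep the negatives longer, but do not assume that they only need time.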